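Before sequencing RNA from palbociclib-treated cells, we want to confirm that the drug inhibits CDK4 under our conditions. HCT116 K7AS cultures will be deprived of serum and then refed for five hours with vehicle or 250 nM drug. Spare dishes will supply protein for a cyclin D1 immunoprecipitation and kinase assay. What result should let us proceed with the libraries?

The usual test demands a fall in cyclin D1-associated activity, and a working dose can fail it. The reason follows from what each sample contains.

Let B be the activity of cyclin D1-CDK4 bound to p21, and F the activity of cyclin D1-CDK4 without it. A cyclin D1 antibody recovers B + F. A p21 antibody recovers B, along with other p21 complexes. In p21-rich G1 cells most cyclin D1-CDK4 carries p21, so we might expect the two to move together. Yet B can fall without B + F falling, provided F makes up the difference.

Under your conditions, activity and T172 phosphorylation do fall in the p21 precipitate and persist in the cyclin D1 precipitate. This is repeatable, though the blots give only a direction. A shift toward F is the probable explanation, without being proven.

Both assays measure washed complexes, whereas phosphorylation of the cell's own pRb reflects what happened inside it. That leads to the following procedure.

1. Harvest starved, vehicle-refed and drug-refed cells, with refeeding lasting 5 hours.
2. Probe lysates for pRb phospho-T826. Its decline around 250 nM has not been systematically tested, so require an increase with serum and a decrease with drug.
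3. Precipitate cyclin D1 and p21 side by side, measuring T172 phosphorylation and activity in each. The p21 decrease is supporting evidence only, because other treatments produce it too.
4. Refeed another dish with 20 µM roscovitine throughout. Loss of T172 phosphorylation from cyclin-bound CDK4 confirms that this control works.

If phospho-pRb remains high, reconsider dose and timing before sequencing. If it falls with both activities, your cultures lack the divergence and you can proceed. If it falls while cyclin D1-associated activity persists, report both pull-downs separately, keep 250 nM and make the libraries.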